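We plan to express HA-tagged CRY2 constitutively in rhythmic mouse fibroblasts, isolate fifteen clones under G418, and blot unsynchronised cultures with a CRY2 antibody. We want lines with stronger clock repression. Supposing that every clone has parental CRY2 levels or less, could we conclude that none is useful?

You would be letting one expected property decide everything, which systematically loses true cases that lack it. Drug-pocket searches suffer this when a score cutoff borrowed from soluble proteins excludes real pockets in membrane receptors.

Here the borrowed expectation is that expression raises abundance, and you could wrongly write off working lines. The related repressor CRY1 can fall below parental levels despite over tenfold more mRNA and stronger target repression, probably by suppressing its own gene and its stabilising PER partners. That evidence is limited, and for CRY2 it is only a suspicion.

Don't require increased protein, even provisionally. Keep all clones with full-length HA signal, however weak, and measure Dbp mRNA against parental and empty-vector cells. Reproducible repression in independent clones would show that you have useful lines, whatever their total CRY2.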